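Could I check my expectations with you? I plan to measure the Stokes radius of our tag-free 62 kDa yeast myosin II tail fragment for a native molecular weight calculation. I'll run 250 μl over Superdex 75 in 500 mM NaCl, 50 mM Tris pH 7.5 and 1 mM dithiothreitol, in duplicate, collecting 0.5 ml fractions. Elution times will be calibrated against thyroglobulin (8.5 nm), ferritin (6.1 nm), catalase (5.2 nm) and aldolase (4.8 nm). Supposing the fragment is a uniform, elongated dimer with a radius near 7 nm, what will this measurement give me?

The thing that catches my eye is Superdex 75 paired with those standards. That resin resolves globular proteins up to about 70 kDa, and its pores exclude almost anything with a Stokes radius above roughly 4–5 nm. Your 62 kDa chain sounds as though it fits, but the column responds to hydrodynamic size, and a 7 nm dimer is well beyond the limit.

Could the calibration rescue it? Aldolase, your smallest standard, is already about 158 kDa and will run at or very near the void. Catalase, ferritin and thyroglobulin will all pile up there too, so you would have essentially no slope from which to read a radius. Duplicates and finer fractions cannot recover a separation that never happened.

So you will get a peak at the void volume, roughly 8 ml on a 24 ml column. That tells you only that the radius exceeds about 4–5 nm. It cannot distinguish your dimer from an aggregate, and it gives you no usable number for the mass calculation.

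I would switch to Superose 6, keeping the same buffer, load and standards. Measure the void separately, and plot the calibration using elution volumes. A 7 nm species should then emerge between thyroglobulin and ferritin, where you can interpolate properly. Combine that radius with a sedimentation coefficient to get the native mass, which should be about 124 kDa for a dimer.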